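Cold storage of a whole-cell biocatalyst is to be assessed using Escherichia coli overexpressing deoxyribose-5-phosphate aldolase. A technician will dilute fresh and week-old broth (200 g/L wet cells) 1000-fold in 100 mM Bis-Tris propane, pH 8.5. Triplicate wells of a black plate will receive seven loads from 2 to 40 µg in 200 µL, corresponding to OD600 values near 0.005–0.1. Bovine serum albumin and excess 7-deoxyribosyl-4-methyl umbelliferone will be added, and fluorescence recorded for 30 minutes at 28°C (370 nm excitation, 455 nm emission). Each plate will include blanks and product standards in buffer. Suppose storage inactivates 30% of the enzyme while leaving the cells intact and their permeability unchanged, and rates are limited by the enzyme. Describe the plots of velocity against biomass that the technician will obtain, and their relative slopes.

I'll check the amounts first. The diluted broth contains 0.2 µg/µL, so the top load is equivalent to a full well of it, and the additions must be concentrated. Forty micrograms of wet cells holds roughly 1–2 µg of overexpressed aldolase, or a few tenths of a micromolar. This bulky, unphosphorylated substrate should turn over slowly, so an excess is unlikely to run out in 30 minutes.

Could the cells obscure the signal? At an OD600 of 0.1 or less, I'd expect roughly a few percent to a tenth lost at the highest load. Standards in buffer wouldn't correct this, but equal loads of intact cells attenuate alike, preserving the comparison.

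Fluorophore release also requires albumin-assisted elimination after aldol cleavage. That might cause a brief lag, but with the enzyme limiting and permeability unchanged, neither this step nor uptake should cap the steady rate.

I expect two essentially straight plots of blank-corrected velocity against biomass, passing through or near the origin across 2–40 µg. The week-old cells will give about 0.70 times the slope of the fresh cells, reflecting the 30% loss of active enzyme.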